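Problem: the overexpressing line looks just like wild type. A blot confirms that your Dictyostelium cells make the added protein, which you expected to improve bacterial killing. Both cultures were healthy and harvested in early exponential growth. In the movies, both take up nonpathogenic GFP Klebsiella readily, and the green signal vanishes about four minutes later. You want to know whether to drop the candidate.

Reporting "no effect" could discard an active protein, since wild type is already too quick for a gain to show clearly. Repeat with slower controls. Grow wild type to several densities between 2 and 5 × 10⁶/mL, and keep the lowest that extends the fluorescence half-life to 15–20 minutes without disturbing crawling or feeding. Do not skip this check, as your strain may respond differently. Then compare both lines at that same density, because unequal crowding can create a false difference. The answer applies to dense cultures.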